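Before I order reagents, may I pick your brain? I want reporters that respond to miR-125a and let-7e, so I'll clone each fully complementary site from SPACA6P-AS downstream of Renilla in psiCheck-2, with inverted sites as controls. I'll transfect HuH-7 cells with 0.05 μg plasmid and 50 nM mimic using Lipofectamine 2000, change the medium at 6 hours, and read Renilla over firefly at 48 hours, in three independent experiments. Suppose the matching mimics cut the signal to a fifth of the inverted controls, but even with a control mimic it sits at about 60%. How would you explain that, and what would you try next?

Most likely the cells' own miR-125 and let-7 are already repressing your reporters, and I'd test that with antisense inhibitors. HuH-7 cells express members of both families, and a fully complementary site lets Argonaute 2 cleave the message, so even modest endogenous levels could take off 40%. The matching mimic then adds more and brings you down to a fifth, a further threefold drop.

I do wonder whether a short site in a luciferase transcript is more accessible than it would be in full-length SPACA6P-AS. But that would only matter for a claim about the natural RNA. You want reporters that respond to these miRNAs, and an accessible site is just what you need.

So I'd order an inhibitor for each miRNA and a control inhibitor, preferably with family-wide coverage, since miR-125b and the other let-7s can contribute. Transfect them with the reporters, without mimic, and read at 48 hours as before. The matching inhibitor should lift the signal from 60% towards the inverted control, while leaving that control essentially unchanged.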